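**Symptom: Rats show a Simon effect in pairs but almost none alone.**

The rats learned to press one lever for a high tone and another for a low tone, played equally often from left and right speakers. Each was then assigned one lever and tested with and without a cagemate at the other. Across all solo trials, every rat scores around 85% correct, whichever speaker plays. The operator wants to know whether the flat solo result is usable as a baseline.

Look at absolute solo accuracy before subtracting anything. With the two tones equally frequent, accuracy equals (H + 1 − F)/2, where H is the press rate for the rat's own tone and F is the rate for the other. A score of 85% means that H exceeds F by 0.7, so these rats are holding back selectively.

A flat baseline is an artifact when animals carry over a two-choice habit and press the remaining lever every time. Both trial types then sit at 50%, and withholding must be trained before the control means anything. Your scores rule that out.

**Action:** Keep the baseline and proceed without retraining. Fit a binomial mixed model with compatibility, condition and their interaction, with rat as a random effect, and report the estimates with intervals. If the effect is specific to pairs, use a matched nonsocial control to exclude spatial referencing before calling it social.

**Note:** Laboratories have had mixed results with solo controls, so repeat the accuracy check for each new cohort.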